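A broth culture of Staphylococcus aureus can stay clear at a modest dose of the plant compound kaempferol, yet turn cloudy overnight at a few times that dose. Possibly the compound aggregates or precipitates. A screen using only the higher dose would miss its activity.

A slowly disintegrating gel film carrying amorphous curcumin nanoparticles can release a smaller mass of drug when it is loaded with more. The particles probably dissolve faster than the drug can escape, so that it precipitates within the gel.

Neither mechanism is proven, but the pattern is shared: with water-shy compounds, a large nominal dose can conceal a small effective one.

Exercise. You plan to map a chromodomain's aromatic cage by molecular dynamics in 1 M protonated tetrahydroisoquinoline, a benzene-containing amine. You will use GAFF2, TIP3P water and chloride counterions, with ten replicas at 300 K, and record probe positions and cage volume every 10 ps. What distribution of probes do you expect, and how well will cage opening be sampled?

Solution. Once more, a partly hydrophobic compound is supplied only at high loading. The probe is the dose, and cage opening is the response, like inhibition or release. If probes collect in clusters, expect a patchy distribution and possibly too few openings, which would make the cage seem less accessible than it is.

It is tempting to answer that like charges ensure even mixing. They do not: the related cation, protonated isoindoline, π-stacks near 1 M in GAFF2/TIP3P. For your probe this remains a suspicion, so run a pilot. Persistent stacks and a strong ring-centre radial distribution peak at 3.5–6 Å would confirm it.

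Unlike a bench scientist, you can then edit the forces directly. Place an uncharged dummy atom at each aromatic ring centre, and start from the dummy-pair values that disperse isoindoline, Rmin = 12 Å and ε = 0.0001 kcal/mol. Zero the dummy's other Lennard-Jones interactions. In a repeat pilot, the peak should vanish and the curve should settle near one.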